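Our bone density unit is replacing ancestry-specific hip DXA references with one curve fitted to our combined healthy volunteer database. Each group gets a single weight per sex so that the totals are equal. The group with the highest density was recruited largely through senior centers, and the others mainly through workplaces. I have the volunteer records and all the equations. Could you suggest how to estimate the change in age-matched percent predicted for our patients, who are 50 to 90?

Most people would first calculate one average shift per group, assuming that the combined curve lies between the originals. Your densest group, however, probably gains share with age. The fit can absorb this as slower bone loss and may even rise above that group's own curve.

Start by calculating each group's weight × count in every age band, divided by the band's weighted total. A trend warns of confounding. Then plot all the equations by sex and locate any crossings. Convert each patient's percentage by multiplying it by old prediction / new prediction. Wherever the combined curve is highest, every group loses points.

Also compare annual loss, 100 × [P(age) − P(age + 1)] / P(age), where P is predicted density. Rescore against a fixed average of the group curves, and report both if conclusions differ.

The same mechanism is suspected in spirometry, where GLI 2023 FVC exceeds even the 2012 European prediction after roughly 78 in women and 91 in men. You can test it in your data by refitting with groups balanced within age bands.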